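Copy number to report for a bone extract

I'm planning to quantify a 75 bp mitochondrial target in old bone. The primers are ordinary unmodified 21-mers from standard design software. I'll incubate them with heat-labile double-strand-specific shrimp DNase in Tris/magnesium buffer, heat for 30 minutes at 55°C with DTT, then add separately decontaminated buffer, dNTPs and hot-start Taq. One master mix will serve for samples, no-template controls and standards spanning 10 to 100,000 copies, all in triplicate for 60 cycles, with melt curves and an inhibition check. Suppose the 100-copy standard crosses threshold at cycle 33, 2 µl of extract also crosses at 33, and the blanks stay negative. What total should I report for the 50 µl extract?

Let's start with the comparison we want to make. The extract and the 100-copy standard cross at the same cycle, so they contain the same number of amplifiable targets, provided they amplify with the same efficiency.

Could the DNase treatment upset that? Our primers are single-stranded, and ordinary designed 21-mers should form little stable duplex for the enzyme to cut. Thirty minutes at 55°C with DTT should then inactivate it before it meets any template. Even if we lost a little primer, standards and samples share one master mix and would be affected alike. Cycle 33 is also a reasonable place for 100 copies, so nothing suggests serious loss of primer or template.

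Next we ask whether the bone extract behaves differently from the standard. Humic substances and other carryover can delay amplification, and a one-cycle delay would make us underestimate about twofold. That is what our inhibition check tests, and we have no reason to apply a correction unless it shows a shift. Old DNA is also fragmented and damaged, so we count only molecules that can be copied across all 75 bases. That defines what the number means without changing the arithmetic. The negative blanks make reagent background an implausible source of a 100-copy signal, and the melt curve will confirm the product.

So we have 100 copies in 2 µl, which is 50 copies per µl, and multiplying by 50 µl gives 2,500. With the expected melt peak and a passed inhibition check, we report about 2,500 amplifiable copies of the 75 bp mitochondrial target in the whole extract.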